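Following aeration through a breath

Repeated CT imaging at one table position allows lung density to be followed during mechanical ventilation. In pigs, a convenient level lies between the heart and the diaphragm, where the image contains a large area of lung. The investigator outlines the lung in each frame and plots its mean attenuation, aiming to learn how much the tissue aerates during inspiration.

Measure the local density gradient first. Acquire three adjacent slices simultaneously during ventilation, omit large vessels and bronchi, and regress inspiratory density on distance cranially. Expect a slope, g, near +3 HU/mm. Because lung moves caudally as it fills, denser tissue from towards the hila enters the image, making the recorded fall conservative.

For inspiration minus expiration, tissue change is approximately observed change − g × d, where d is caudal displacement from registered volume scans. Roughly 5–15 HU may be hidden. That estimate awaits direct validation, and reports of the gradient vary, so confirm it in your animals.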